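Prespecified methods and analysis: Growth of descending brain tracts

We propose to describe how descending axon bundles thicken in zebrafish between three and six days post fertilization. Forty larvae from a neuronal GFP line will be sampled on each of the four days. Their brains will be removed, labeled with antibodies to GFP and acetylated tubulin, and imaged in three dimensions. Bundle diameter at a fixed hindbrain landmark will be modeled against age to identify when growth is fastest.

The intended preparation is trichloroacetic acid (TCA) fixation followed by collagenase, after which gentle swirling can separate whole brains from larvae of these ages. Manual removal would require 160 separate, tedious dissections. Detailed axonal labeling with both antibodies is known for four-day brains, but the yield is not established. We will therefore first process about ten spare larvae per age as follows.

1. Anesthetized larvae will be fixed overnight at 4°C in 2% TCA in PBST, defined as phosphate-buffered saline (PBS) with 1% Triton X-100.
2. After several PBST washes, they will be rocked in PBS containing 1 mg/mL collagenase for 10–20 minutes.
3. Digestion will be halted by repeated PBST washes at the first sign of disintegration, or at 20 minutes if none appears.
4. The larvae will be swirled gently in a dish of PBST. Intact brains, with or without attached spinal cord, will be counted against the starting number.
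5. Brains will be blocked for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin.
6. Primary antibodies (1:1,000) and secondary antibodies (1:500) will each be applied overnight at 4°C, with washes between. Methanol and proteinase K will be omitted, as four-day brains need neither.
7. Each brain will be mounted in PBS within a layered electrical tape well and rolled dorsal side up by sliding the coverslip.

At each age, a few siblings will be dissected by hand in our customary fixative and stained concurrently as the reference for anatomy and signal. Where brains break, a shorter digestion will be tried, and where they stay embedded, a longer one.

If the bundles at any age are preserved only by dissection, we will dissect the entire series to keep the ages comparable. If every age yields enough intact brains with measurable bundles, the main collection will be fixed in TCA, digested and swirled free.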